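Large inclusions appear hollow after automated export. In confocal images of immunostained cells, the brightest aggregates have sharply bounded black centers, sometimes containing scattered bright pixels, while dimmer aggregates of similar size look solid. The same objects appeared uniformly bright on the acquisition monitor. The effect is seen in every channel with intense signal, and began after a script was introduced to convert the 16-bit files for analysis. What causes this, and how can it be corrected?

The likeliest cause is integer overflow in the conversion script. An 8-bit pixel holds only 0 to 255, and if larger values are cast directly, they wrap around, so 256 becomes 0 and 300 becomes 44. The brightest centers therefore turn abruptly dark, with scattered bright pixels where values climb toward 255 again. Dimmer aggregates never cross the limit and stay solid.

To confirm it, open an original in Fiji through Bio-Formats and draw the same line profile across an affected inclusion in the original and the export. A peak or plateau in the original that drops abruptly in the export puts the fault in the conversion. Then check these in order:

1. Look for a cast without clipping, such as astype(np.uint8) in NumPy, often after scaling to a percentile or fixed maximum. The best fix is to keep the data in 16 bits, which Fiji and CellProfiler both handle. If 8 bits are essential, convert to floating point, scale, clip to between 0 and 255, and cast last.
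2. Check for conversion to signed 16-bit integers, which makes values above 32,767 negative, so they display as black. Read and save them as uint16.
3. Look for multiplication or addition on integer arrays, which can overflow before the final conversion, or a mask that zeroes pixels above a cutoff. Do the arithmetic in floating point and remove any such mask.

Use one fixed scaling range per channel across the experiment, because scaling each image separately destroys intensity comparisons. Test the repaired script on a ramp from 0 to 65,535, whose output should never decrease.

Re-export everything from the originals and repeat any measurements, since wrapped values can't be reliably recovered and will have distorted intensities, areas and counts. Until the script is fixed, analyze the originals directly. While they're open, check for pixels at the detector maximum, since uniformly bright centers may also have been saturated during acquisition.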